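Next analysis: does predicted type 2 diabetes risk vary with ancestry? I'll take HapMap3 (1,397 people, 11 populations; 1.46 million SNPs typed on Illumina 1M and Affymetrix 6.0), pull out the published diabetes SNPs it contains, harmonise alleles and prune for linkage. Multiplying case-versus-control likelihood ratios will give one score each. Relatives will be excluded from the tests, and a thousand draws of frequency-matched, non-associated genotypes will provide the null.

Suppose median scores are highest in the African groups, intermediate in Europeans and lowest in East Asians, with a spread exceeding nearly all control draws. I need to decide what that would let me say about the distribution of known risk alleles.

Could the arrays' selection of SNPs create this gradient? Most published common diabetes associations were found with similar arrays, so these two together should cover them well. The control draws come from the same panel and share its general ascertainment bias. Untyped rare variants matter for total genetic risk, but my question concerns known alleles, whose frequencies I measure directly.

I could therefore say that the known risk alleles typed here, weighted by effect, are collectively most frequent in the African groups, intermediate in Europeans and least frequent in East Asians, and that they differ more than matched background variants usually do.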